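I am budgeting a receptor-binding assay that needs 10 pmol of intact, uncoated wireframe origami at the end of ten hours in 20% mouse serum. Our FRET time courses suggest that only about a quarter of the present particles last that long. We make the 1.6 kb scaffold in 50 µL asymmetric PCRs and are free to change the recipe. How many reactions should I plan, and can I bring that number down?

Settle the scaffold chemistry first, because survival sets the budget. Supply each nucleotide as 40 µM α-thio-dNTP plus 160 µM ordinary dNTP. A thio share of 15–20% protects the backbone enough to leave about half the particles intact at ten hours.

You would then need 10/0.5 = 20 pmol of starting particles instead of 40. At roughly 0.3–0.8 pmol of purified scaffold per reaction, that means about 25–70 reactions, plus an allowance for folding and cleanup losses.

Do not try to save more by pushing the share upward. PCR remains productive at 50%, but folding is compromised at 35% and bad at 50%, so you would be paying for particles that break down sooner. More staples are unlikely to recover them.

These planning figures may shift with geometry. Before scaling up, compare a pilot batch with unmodified particles by gel and microscopy. Measure its surviving fraction as (E − E_digested)/(E_initial − E_digested), where E is FRET efficiency and DNase provides the digested baseline. Divide 10 pmol by that fraction, bearing in mind that FRET cannot vouch for binding sites far from the dyes.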